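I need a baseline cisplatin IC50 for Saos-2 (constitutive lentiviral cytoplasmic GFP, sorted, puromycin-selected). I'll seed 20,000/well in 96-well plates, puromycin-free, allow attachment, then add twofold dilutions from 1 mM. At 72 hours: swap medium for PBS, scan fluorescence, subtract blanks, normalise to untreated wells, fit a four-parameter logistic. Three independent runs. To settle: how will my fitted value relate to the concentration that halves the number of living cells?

Consider what one of your cells goes through. It attaches in a fairly crowded well, takes up cisplatin over hours and accumulates DNA adducts. At the highest doses it dies early. Nearer the midpoint it stalls in its cycle and, over the next day or two, either persists or rounds up and undergoes apoptosis.

The main question is whether it still glows once dead. GFP is stable, but it is also soluble, so it leaks out when the membrane fails. Your PBS swap then removes both released protein and detached cells. Living, spread cells tolerate a brief spell in PBS, especially with calcium and magnesium present. The cells miscounted are chiefly those that are dying but still attached and intact, which should be a minority after 72 hours.

A survivor could also change in brightness. An arrested cell may enlarge and accumulate GFP, and stress can stimulate some viral promoters, while platinum adducts impede transcription. For scale, with a Hill slope of two, survivors that were 30% brighter would move the half-signal point up by roughly 25%, well under one dilution step. A full twofold shift would need them to be about two and a half times as bright, which is more than I would expect near the midpoint. Loss of expression over a few days without puromycin should be slight in a sorted, integrated line, and the controls share it.

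Your fitted IC50 should therefore be a good estimate of the concentration that leaves half as many living cells as in untreated wells at 72 hours, probably within one dilution step and, if anything, slightly high. Starting at 1 mM should bring the lower plateau close to blank, so the fitted midpoint and the 50% crossing should nearly coincide. The value combines growth inhibition with killing, and the plan is sound for your baseline.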